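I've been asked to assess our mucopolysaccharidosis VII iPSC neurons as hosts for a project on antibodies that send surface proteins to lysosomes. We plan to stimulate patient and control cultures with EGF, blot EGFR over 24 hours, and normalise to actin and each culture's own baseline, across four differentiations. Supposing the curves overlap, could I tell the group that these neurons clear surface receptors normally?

Unequal starting expression is the obvious worry, but each culture is scaled to its own baseline. What bothers me more is that I'd be vouching for a whole class after watching one member. When several routes feed one destination, a tracer reports only on the steps it passes through, and a blockage elsewhere leaves it untouched.

My tracer is EGFR, while the antibody targets may be taken up and sorted quite differently. I could approve cells that cannot clear those targets, and the antibodies would get the blame. Indeed, MPS VII neurons can degrade EGFR normally while failing to degrade the coxsackievirus and adenovirus receptor (CAR), a defect that progenitors lack and β-glucuronidase corrects. The evidence is thin, and CAR's entry through lipid rafts is only a plausible explanation.

So overlapping curves would let me write "EGFR degradation is preserved" and no more. I'll add CAR wells for control, patient and enzyme-treated patient neurons, bind recombinant canine adenovirus type 2 fiber knob protein at 200 ng/mL for 15 minutes at 4°C, and switch to ligand-free medium at 37°C. I'll harvest at 0, 0.5 and 2 hours, adjusting until controls show clear loss. If CAR alone persists, I'll report a cargo-selective defect.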